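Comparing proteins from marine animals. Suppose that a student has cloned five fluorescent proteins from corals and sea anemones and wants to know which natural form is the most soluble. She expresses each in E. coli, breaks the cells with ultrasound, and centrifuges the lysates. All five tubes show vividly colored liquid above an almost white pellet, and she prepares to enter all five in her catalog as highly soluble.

Her conclusion is premature. Fluorescent proteins can glow while aggregated, and ultrasound can scatter aggregates into the supernatant. She should instead rock unsonicated cells for 15 minutes at room temperature in the mild detergent B-PER (4 mL per gram), then spin above 20,000 × g for 10 minutes. With the pellet resuspended to equal volume, the measure to compare is background-corrected supernatant fluorescence divided by supernatant plus pellet fluorescence. The evidence is anecdotal and laboratories disagree, so she should check by lysing split cultures both ways, with mEGFP confirming complete lysis.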